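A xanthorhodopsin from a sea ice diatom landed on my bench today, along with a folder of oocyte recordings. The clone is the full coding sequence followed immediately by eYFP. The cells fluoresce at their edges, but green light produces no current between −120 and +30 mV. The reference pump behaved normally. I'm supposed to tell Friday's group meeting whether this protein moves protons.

I must test two new constructs before calling this negative. One will be untagged. The other will replace any predicted targeting peptide with a leader containing rat gastric H+/K+-ATPase β-subunit residues 1–105, and carry the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. Direct tags, even little epitopes, can shut down a pump despite surface fluorescence, while untagged protein may scarcely reach the membrane. Support for this fix is narrow, so I'll compare both with the original in one oocyte batch. Friday's answer is that we don't know yet.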